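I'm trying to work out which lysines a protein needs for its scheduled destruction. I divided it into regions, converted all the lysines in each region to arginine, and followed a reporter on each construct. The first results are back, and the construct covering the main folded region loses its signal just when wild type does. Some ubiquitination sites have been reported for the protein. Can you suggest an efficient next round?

Spend part of that round inside the same folded region. Changing many lysines together can hide the stabilization that one change would produce, so you have not eliminated it, though the site may still lie elsewhere.

Return to the wild-type construct and mutate the reported ubiquitination sites separately, plus one small set. Look for consistent reporter retention across independent lines at matched stages. Check each construct's level against wild type before destruction starts, too. If it begins low, its disappearance reveals little. If it begins normally, you still need those smaller mutants.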